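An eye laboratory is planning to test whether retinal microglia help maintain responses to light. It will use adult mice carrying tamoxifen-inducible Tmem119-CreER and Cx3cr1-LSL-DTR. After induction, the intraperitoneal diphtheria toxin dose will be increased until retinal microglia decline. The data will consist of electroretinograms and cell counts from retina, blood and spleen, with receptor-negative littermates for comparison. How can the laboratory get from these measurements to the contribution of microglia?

Begin with which cells can die. A cell makes the receptor if Cre has removed its stop cassette and Cx3cr1 is active. Injected toxin circulates, so susceptible cells outside the eye can be lost too.

Define D(d) as the mean light response in receptor-bearing mice minus that in littermates at dose d. Subtraction accounts for receptor-independent toxicity, but D still includes the consequences of every population killed. Attributing it to microglia requires knowing what else was lost.

With constitutive Tmem119-Cre, 50 ng depletes lung interstitial macrophages while sparing brain microglia. At 500 ng both decline, along with some lung monocytes. Blood and spleen counts do not reveal this. Whether the pattern carries over to inducible Cre and the retina is unsettled, so plan for lung loss and check it directly.

1. Give both genotypes the same tamoxifen schedule and the planned toxin dose.
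2. At 24 hours, count CD11b-positive, CD64-positive lung interstitial macrophages separately from CD64-negative monocytes and CD11c-high alveolar macrophages. In the constitutive cross, numbers recover within a week of 50 ng, so late counts can mislead.
3. Count other relevant Cx3cr1-expressing cells, including choroidal macrophages. Losses there need separate controls.
4. If peripheral counts match littermates, confirm this across the recording period, verify microglial loss at the endpoint, and proceed.
5. If lung macrophages fall, try 50 ng in both genotypes. Verify lung depletion on day 1 and intact retinal microglia on day 3 and at the endpoint. This comparison is a first attempt at a control, with no guarantee of success.
6. Record electroretinograms in every group and calculate D at each dose.

A clear D(50) with microglia intact means that the effect can occur without their loss, though it does not identify the responsible organ. An effect only at the higher dose leaves monocyte loss and deeper or longer lung depletion in play, so D(high) − D(50) cannot be read as the microglial contribution.

Run the 24-hour lung count first, and include the low-dose group if those cells fall.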